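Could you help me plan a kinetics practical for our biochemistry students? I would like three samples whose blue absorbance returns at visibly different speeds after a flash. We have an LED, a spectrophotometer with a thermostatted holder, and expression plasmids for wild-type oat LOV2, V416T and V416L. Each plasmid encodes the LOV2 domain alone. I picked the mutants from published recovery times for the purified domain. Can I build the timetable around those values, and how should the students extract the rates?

The usual approach is to choose mutants from published recovery times and expect similar behavior. Its flaw appears when LOV2 has to cage a partner such as a recombinase. There, the mutations often raise dark activity or spoil switching, and deactivation may change far less than it does in the isolated domain. That evidence is limited and other labs' results are mixed, so anyone building a fusion should compare it with its parent in light and darkness.

Your plasmids encode the domain alone, and you are measuring the same absorbance recovery that the published values describe. There is no caged enzyme to leak, so go ahead and use those values for the timetable.

1. Purify all three proteins into the same buffer, matching the published conditions where possible. Remove any imidazole left from purification, because it speeds recovery.

2. Fix the holder at the published temperature. Let each sample recover fully in darkness, then record its spectrum and its absorbance near 447 nm.

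3. Illuminate with blue light until that absorbance stops falling. Switch off the LED and begin recording immediately.

4. Follow recovery for about five expected time constants. Sample the fast V416T frequently. Start the slow V416L first, allow for a run that may outlast the session, and close the shutter between readings so that the measuring beam does not reactivate it.

5. Fit A(t) = Adark − ΔA·exp(−kt), where ΔA is the absorbance lost at time zero. Report the time constant as 1/k and the half-life as ln(2)/k.

6. Record three recoveries per protein, sharing the slow runs among groups. Check that the residuals show no trend and that the absorbance returns to its starting value.

Run through it once yourself to confirm the timing. The students can then compare their rates directly with the published ones.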